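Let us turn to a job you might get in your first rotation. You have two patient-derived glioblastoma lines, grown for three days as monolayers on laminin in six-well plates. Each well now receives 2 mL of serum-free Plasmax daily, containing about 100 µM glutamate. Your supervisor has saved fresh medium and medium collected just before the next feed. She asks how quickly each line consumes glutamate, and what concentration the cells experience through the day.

Most of you would subtract one reading from the other and divide by 24. But these cells can behave like astrocytes, with the high-affinity transporter SLC1A2 and glutamine synthetase, and they can empty the medium of glutamate in about 3 hours. Each well was given 200 nmol. If both lines finish it, they look identical, and all you have measured is what you pipetted in. Spreading 3 hours of uptake over 24 also makes the rate about eight times too low.

So sample early. At your normal density and volume, collect medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, do the same for wells without cells, and measure cell protein. Correct for any cell-free change, then fit a line to the first, roughly straight part of the decline only. A rate that relies on an exhausted sample is merely a lower bound.

Multiply the fall in µM per hour by the volume in mL, and divide by protein in mg. Suppose the fall were 40 µM per hour with 0.4 mg of protein. In 2 mL, that would be 200 nmol per hour per mg. Starting concentration divided by the fall gives the depletion time, here 2.5 hours. Doubling the medium per cell should roughly double that time.

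Now test your fit. Several points must sit well above the detection limit, and removing the last should hardly move the slope. Otherwise, sample sooner or add more medium. Compare your lines within this window, and measure glutamine too, since some glutamate may return in that form.

As for exposure, your working picture should be a short pulse followed by about 21 hours at the assay's floor. Not every laboratory sees this, and sparse cultures, larger volumes or spheroids may differ. Serum-grown lines in conventional media can even release glutamate. Check the picture against your own curve.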